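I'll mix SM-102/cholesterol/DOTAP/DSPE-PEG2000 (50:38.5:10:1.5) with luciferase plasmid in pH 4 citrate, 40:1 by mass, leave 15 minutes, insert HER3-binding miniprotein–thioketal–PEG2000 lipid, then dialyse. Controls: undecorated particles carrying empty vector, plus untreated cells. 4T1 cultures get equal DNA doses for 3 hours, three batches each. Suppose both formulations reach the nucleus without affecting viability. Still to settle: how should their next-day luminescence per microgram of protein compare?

The decorated luciferase particles should give far more luminescence per microgram of protein, while the empty-vector particles should sit at background alongside untreated cells.

Both plasmids reach the nucleus, but only one encodes luciferase, and a day is enough for it to be expressed. Empty vector produces no light however efficiently it is delivered. With viability unaffected, normalising to protein will not alter that ordering.

This difference demonstrates functional delivery but says nothing about whether HER3 targeting helps, because coating and cargo change together. Undecorated DOTAP-containing particles could well transfect these cells too. To measure the miniprotein's contribution, add undecorated particles carrying the same luciferase plasmid at the same DNA dose.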